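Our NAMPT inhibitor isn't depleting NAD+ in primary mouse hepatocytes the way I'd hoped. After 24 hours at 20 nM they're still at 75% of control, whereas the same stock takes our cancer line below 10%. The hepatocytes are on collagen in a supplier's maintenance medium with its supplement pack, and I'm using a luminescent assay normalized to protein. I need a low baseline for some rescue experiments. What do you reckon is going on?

Most likely your hepatocytes are bypassing NAMPT. Unlike many cancer lines, they make NAD+ from tryptophan, and they readily use any nicotinic acid. Some hepatocyte media also contain millimolar nicotinamide, which competes with the inhibitor, so ask the supplier. They may clear the drug quickly too.

I'd compare these on one plate at 24 and 48 hours:

- Test bypass using 20 nM in defined medium without tryptophan or nicotinic acid, with about 5 µM nicotinamide. Add each precursor back separately at the supplier's concentration.
- Test exposure using 100 nM and 1 µM in both media, refreshed every 12 hours.

Include matched vehicle controls and check viability, since tryptophan starvation is stressful. If it's poorly tolerated, restore tryptophan and try Qprt knockdown. Around 20 to 30% of control should suffice for rescue.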